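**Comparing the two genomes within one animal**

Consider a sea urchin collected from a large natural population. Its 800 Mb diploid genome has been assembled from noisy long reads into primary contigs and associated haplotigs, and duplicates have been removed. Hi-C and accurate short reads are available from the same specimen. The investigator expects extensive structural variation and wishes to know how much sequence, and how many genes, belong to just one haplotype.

The sequence of interest is precisely the sequence least likely to align. FALCON-Phase normally retains only the interval between a haplotig's outermost matches to its primary, so haplotype-specific ends disappear when the contigs are minced. The loss can reach tens of megabases.

The remedy is to modify the script that writes placements. For a placed haplotig of length L, it should record start = 0 and end = L, with the alignment determining only the location on the primary. Mincing is then repeated, and its total should approach the input length once unplaced haplotigs are accounted for.

Retention is tested with Merqury before phasing and again on the two phases jointly. Growth in missing k-mers at half the homozygous depth signals lost heterozygous sequence. The evidence for this modification is narrow, and it is unnecessary where default losses prove slight.

Haplotypes are compared by aligning unzip-style haplotigs to the phased primary, as pseudohaplotypes substitute primary sequence where no haplotig exists. Candidate gene absences require support from depth and reads crossing the breakpoints.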